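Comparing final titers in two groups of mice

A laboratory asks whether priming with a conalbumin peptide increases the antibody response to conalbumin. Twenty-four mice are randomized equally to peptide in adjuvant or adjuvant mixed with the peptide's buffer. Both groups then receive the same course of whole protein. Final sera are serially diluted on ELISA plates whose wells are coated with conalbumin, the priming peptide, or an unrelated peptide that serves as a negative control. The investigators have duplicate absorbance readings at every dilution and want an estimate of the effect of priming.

Begin by establishing what the comparison animals received. When they are primed with an unrelated peptide, that peptide can sometimes reduce their later response to protein, flattering the test group. An additional adjuvant-only group is then needed to show which group moved. Here the unrelated peptide is only a plate coating and never enters a mouse. The comparison animals already represent adjuvant alone, so the ordinary two-group analysis is appropriate.

1. Average the duplicate readings and inspect the negative-control wells for nonspecific binding. Determine each animal's endpoint titer against conalbumin, applying one predefined cutoff rule to all plates. Each mouse contributes a single value.

2. Convert the titers to log10. Titers vary multiplicatively, and their logarithms usually have a more symmetrical spread. Plot the individual values to look for outliers or samples beyond the dilution range.

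3. Calculate D = T − A, where T and A are the mean log titers of the primed and adjuvant-only groups. With twelve mice in each, the standard error is SE = √(s₁²/12 + s₂²/12), where s₁ and s₂ are the groups' standard deviations.

4. Form the 95% confidence interval as D ± t × SE, taking the critical t value with Welch's degrees of freedom. A single planned comparison needs no adjustment for multiplicity.

5. Report 10^D as the fold change, and transform the confidence limits in the same way. An interval entirely above 1 supports enhancement, and one entirely below 1 supports a reduction. A wide interval spanning 1 leaves the question open.

6. Examine the wells coated with the priming peptide as a secondary outcome. Priming can increase antibodies to that part of the protein without changing the whole-protein titer.

The resulting estimate can be attributed to adding the conalbumin peptide to the priming injection. No further group of animals is required to answer this question.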